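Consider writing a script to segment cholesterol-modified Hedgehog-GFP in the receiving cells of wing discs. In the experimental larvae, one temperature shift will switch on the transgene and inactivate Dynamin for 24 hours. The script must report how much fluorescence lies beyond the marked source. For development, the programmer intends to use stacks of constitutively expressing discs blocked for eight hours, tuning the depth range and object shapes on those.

A script inherits the geometry of its development images. Blocked constitutive discs have variable basal membrane accumulation along with more apical puncta. Discs induced as the block begins have mainly puncta, and lack visible basal accumulation at either 8 or 24 hours. If the basal material is preexisting or overexpressed protein, it is a poor guide to fresh secretion. Whatever its origin, a routine tuned to basal outlines will miss puncta and report too little arrival.

Develop the script on induced discs, sampled through their full thickness at about 0.5 µm. Mask out the source using its marker, subtract background, and detect spots in three dimensions. Set the detection threshold against uninduced controls, and check performance by eye on both blocked and unblocked induced discs. Retain apical and basolateral slices alike, since puncta occur at both levels. Export each spot's intensity, depth and distance from the source, and record basal membrane intensity separately.

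For this project, the primary output should be punctate fluorescence summed over the entire depth of the receiving tissue.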